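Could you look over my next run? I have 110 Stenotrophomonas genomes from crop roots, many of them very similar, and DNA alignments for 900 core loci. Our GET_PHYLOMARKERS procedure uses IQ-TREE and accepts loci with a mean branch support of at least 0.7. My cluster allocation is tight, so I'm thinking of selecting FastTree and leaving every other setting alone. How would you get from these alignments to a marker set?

Changing that one setting can nearly switch off your filter. In Stenotrophomonas core genes, FastTree's supports can average well above IQ-TREE's SH-aLRT values, so a threshold that rejects about half the loci may reject only a tenth. Searching more thoroughly does not close the gap.

I would build the gene trees in IQ-TREE with ModelFinder, `-fast` and SH-aLRT. Average each tree's internal supports, divide by 100, and accept loci at 0.7 or above. Check what share of the 900 survives, and report it with the program and threshold.

If your allocation won't cover that, spend a little of it scoring 40 loci with both programs on a 0–1 scale. Should the same loci pass, go ahead with FastTree at 0.7. Should the scores move while the ranking holds, try adjusting FastTree's threshold to match IQ-TREE's decisions, and confirm it on fresh loci, since that is not an established fix. Substantially different rankings rule out any matching threshold. Unless you can confirm that the choices agree, leave IQ-TREE selected.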